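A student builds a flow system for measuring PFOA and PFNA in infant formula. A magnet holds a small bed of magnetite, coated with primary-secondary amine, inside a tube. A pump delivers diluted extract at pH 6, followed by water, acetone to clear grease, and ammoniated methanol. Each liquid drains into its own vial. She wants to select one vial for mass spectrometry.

**Which vial should she choose?**

She should submit the acetone, in fluoropolymer-free packaging. It can strip most long-chain PFAS from these particles within 30 seconds, without base.

**Why not choose the ammoniated methanol?**

That choice assumes the bed withstands organic washing like a weak anion-exchange cartridge. Here, the last vial probably contains only the remainder and would read falsely low.

**How can she confirm this?**

Evidence is thin, so she should run spiked formula and blanks and measure every vial, adding labelled standards after collection to expose losses.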